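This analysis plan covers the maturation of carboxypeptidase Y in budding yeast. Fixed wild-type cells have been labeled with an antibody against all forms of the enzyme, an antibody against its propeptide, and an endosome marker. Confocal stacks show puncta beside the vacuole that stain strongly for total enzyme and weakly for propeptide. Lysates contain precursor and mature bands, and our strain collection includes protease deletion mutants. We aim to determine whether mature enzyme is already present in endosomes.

A quick map of total signal minus propeptide signal would count any precursor with a concealed propeptide as mature enzyme, and could place maturation too early in the pathway. Conformation or a bound partner can hide an epitope in one compartment of a fixed cell. The mature band does not resolve this, because blotting pools compartments and denatures their contents.

Our conclusion will therefore depend chiefly on whether the puncta look the same in yeast without detectable mature enzyme.

1. We will test a pep4 deletion strain, which is defective in vacuolar protease maturation, on a reducing blot. It will qualify only if precursor is present and cleaved enzyme is undetectable. Neither genotype nor inhibitor treatment will substitute for this check.
2. We will fix, digest, stain and image control and wild-type cells identically, using at least three independent cultures of each.
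3. We will sum each stack and select the cell interior, excluding the nucleus. Each antibody's coefficient of variation will be calculated as 100 × standard deviation / mean pixel intensity. Pearson's correlation with the endosome marker will be calculated in three dimensions.
4. Using culture means, we will compare the difference between antibodies across strains. If the mismatch remains in the control, we will make no assignment. If it occurs only in the processing strain, we will provisionally assign the puncta to mature enzyme.
5. We will confirm any assignment by blotting isolated endosomes, checked for vacuolar contamination.

If no strain qualifies, or the mismatch remains, the report will describe endosomal carboxypeptidase Y without an accessible propeptide epitope. It will list mature enzyme, masked precursor and a combination as possible explanations.

The case for masking is indirect and may not carry over to this yeast protein. We will test for off-target staining in a strain lacking carboxypeptidase Y, and acknowledge that cleavage below the blot's detection limit cannot be excluded.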